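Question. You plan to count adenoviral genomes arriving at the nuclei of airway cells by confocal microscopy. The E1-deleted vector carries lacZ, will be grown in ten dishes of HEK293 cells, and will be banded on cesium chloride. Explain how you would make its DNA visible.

Model answer. A genome label is supplied as a precursor, which the producer cell must activate before a polymerase can use it. Cell lines differ in which unnatural precursors they accept, and normal DNA synthesis can continue while an analog goes unused.

Here the producer is HEK293, where the familiar ethynyl-deoxycytidine (EdC) gives no useful viral DNA labeling, probably because the kinases handle it poorly. A good stock could be nearly invisible, falsely suggesting that genomes never reach the nucleus.

I would use 5-vinyl-2′-deoxyuridine (VdU), detected with the intercalating probe acridine orange–6-methyl-tetrazine (AO-6MT), since ordinary tetrazine dyes can miss it entirely. After confirming on HEK293 coverslips that replication compartments stain, I would add 50 µM VdU from 4 hours after infection until harvest. Fixed samples would receive fresh 50 µM AO-6MT for 4 hours at 37°C, with unlabeled vector setting the background.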